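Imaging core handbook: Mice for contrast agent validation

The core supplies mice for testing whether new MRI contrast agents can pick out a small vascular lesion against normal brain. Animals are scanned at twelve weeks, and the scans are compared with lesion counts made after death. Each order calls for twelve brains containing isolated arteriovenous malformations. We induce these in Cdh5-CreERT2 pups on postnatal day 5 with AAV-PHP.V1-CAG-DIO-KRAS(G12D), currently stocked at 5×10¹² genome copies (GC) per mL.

1. **Set the dose from the number of imaging targets.** Mean lesions per brain ≈ dose/(1.6×10⁷ GC), so use about 3×10⁷ GC per pup for two. Do not adapt the core's labelling doses, which are designed for broad coverage. Lesions need only rare founding events, and even 1×10⁹ GC produces nearly 60, crowding the image and killing some mice before their scan.

2. **Qualify every lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC.** Record counts, spacing and twelve-week survival, because the formula has limited support and suppliers' titres vary. Repeat this after any change of injection age, capsid, promoter or background.

3. **Dilute in stages to 3×10⁹ GC/mL.** Use PBS with 0.001% Pluronic F-68 to limit losses on plastic. Dilute our stock 1:100, then 1:10, then mix three parts with two parts diluent. Staging avoids volumes too small to pipette accurately.

4. **Inject 10 µL retro-orbitally under anaesthesia on day 5.** Give 100 µg tamoxifen in corn oil subcutaneously at the same sitting, since the dose assumes this timing.

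5. **Enrol extra pups.** Divide the brains required by the product of survival and the fraction with suitable lesions. By chance, only about 85% will have any lesion. With an assumed 80% survival, an order needs 12/(0.8 × 0.85), or 18 Cre-positive pups. Add a margin and substitute the lot's own figures when available.

6. **Include Cre-positive controls given empty vector and tamoxifen.** They reveal signals caused by the procedure itself.

7. **Examine the entire brain.** Lesions appear unpredictably and may span only 300–500 µm. In a subset, use latex infusion and clearing to confirm feeding arteries and draining veins.

8. **Cut the dose at least tenfold if you find dozens of lesions or deaths around weaning.** Both suggest too many initiating events. Inspect the spinal cord and spleen at necropsy, as these can also bleed.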